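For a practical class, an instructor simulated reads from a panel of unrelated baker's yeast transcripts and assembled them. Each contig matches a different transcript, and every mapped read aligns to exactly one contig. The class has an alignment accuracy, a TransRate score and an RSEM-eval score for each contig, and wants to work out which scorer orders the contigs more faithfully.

Most people would first correlate each score with accuracy across all contigs. To see whether that works, follow the reads. Scores depend on assigned reads, and shared reads can all go to a longer contig, leaving an accurate, redundant one at the bottom. That would call for comparisons with and without bottom scores. Here each read has only one destination, so no contig can lose reads to another. The usual calculation therefore holds. Compute both Spearman correlations on all contigs, averaging tied ranks, and report their difference with a paired bootstrap interval.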